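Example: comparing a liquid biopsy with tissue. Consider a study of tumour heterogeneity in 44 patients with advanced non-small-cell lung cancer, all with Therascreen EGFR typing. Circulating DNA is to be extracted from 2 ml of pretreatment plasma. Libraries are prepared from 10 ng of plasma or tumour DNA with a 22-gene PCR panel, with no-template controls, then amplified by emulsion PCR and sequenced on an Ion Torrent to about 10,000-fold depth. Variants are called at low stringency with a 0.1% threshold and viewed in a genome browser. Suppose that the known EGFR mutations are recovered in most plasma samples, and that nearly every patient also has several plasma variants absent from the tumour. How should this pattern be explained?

I want to follow the molecules through the procedure. Ten nanograms is roughly 3,000 genome copies, and fragmentation leaves perhaps 1,000 amplifiable at each target. A 0.1% variant therefore represents about one to three starting molecules, or ten reads. Sequencing to 10,000-fold mostly rereads copies of the same templates.

Each step can also alter those templates. Extraction and heating can oxidise guanine or deaminate cytosine. The library polymerase makes errors, and an early one is inherited by many reads. Emulsion PCR adds more, while Ion Torrent detection misjudges homopolymer lengths. Together these give background of roughly 0.1%, reaching 1% or more at difficult sites. Across some 10,000 bases, only one position in 2,000 needs to pass the filter to give five false variants per patient, which is easily achieved. Recurrent errors might appear in both samples, but sporadic ones will look specific to plasma, especially if the tumour is called more strictly.

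The safeguards do little against this. No-template controls contain no DNA to miscopy, and a browser displays an early PCR error as a convincing variant. Recovering known EGFR mutations shows sensitivity at chosen sites, without establishing specificity across the panel.

I also consider the blood itself. Most plasma DNA comes from blood cells, and delayed separation releases more. Clonal haematopoiesis could supply real variants, notably in TP53, although probably in a minority of patients with this small panel.

My reading is that most plasma-only variants are technical artefacts, with some from blood clones and perhaps a few from unsampled tumour. I would not report the pattern as heterogeneity. I would run healthy donor plasma identically to set position-specific thresholds, require recurrence in independent libraries, sequence matched leukocytes, and confirm survivors by digital PCR or molecular barcoding.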